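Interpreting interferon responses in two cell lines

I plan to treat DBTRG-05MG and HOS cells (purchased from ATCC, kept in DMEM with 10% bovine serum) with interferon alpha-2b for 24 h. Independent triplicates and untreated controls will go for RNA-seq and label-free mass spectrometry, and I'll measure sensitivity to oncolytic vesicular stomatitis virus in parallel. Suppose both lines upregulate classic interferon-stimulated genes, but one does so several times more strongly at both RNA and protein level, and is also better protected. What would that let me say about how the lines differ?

If this conclusion later proved wrong despite clean replicates, one step your controls would have missed is cell identity, since a swapped or overgrown stock gives perfectly consistent data. That would require a handling error after purchase, though, and nothing here suggests one. ATCC authenticates its lines, and your RNA-seq provides a check through expressed variants and glial versus osteosarcoma expression patterns. I would consider misidentification unlikely and no reason to withhold the interpretation.

Another route to error is reading fold change without its starting point. A line that already expresses interferon-stimulated genes highly can show little induction while being well defended. To explain your result, that baseline would have to be several times higher, and you would then expect the weakly induced line to resist VSV even without treatment. Your untreated samples will show this directly. Better protection in the strongly induced line, measured against its own untreated infection, argues that the extra induction is functional. Agreement between RNA and protein also makes an artefact of missing values in label-free quantification unlikely.

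You could therefore say that both lines have working type I interferon signalling, but that one mounts a substantially stronger response at this dose and at 24 h, accompanied by a more effective antiviral state. The weaker line is less responsive rather than unresponsive, and should remain more vulnerable to oncolytic VSV when interferon is present. The stronger gene induction is the likeliest explanation for the better protection, although these data would not identify which genes are responsible or whether the difference arises from receptor abundance, JAK–STAT activity or feedback and timing. The conclusion applies to these two lines and their response to added interferon, so it would not establish how much interferon they make themselves or a general difference between glioblastoma and osteosarcoma.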